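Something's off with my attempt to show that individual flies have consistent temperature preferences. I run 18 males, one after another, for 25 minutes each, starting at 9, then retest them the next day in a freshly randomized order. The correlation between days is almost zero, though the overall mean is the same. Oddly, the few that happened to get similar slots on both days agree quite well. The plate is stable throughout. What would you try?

I'd cut the trials to about three minutes and retest each male at the same time on both days. Your session lasts at least seven and a half hours, and flies' preferred temperature normally rises by about 1 to 1.5°C from morning to evening. Reshuffling puts each fly at a different point on that curve, which can hide individual differences while leaving the mean unchanged. It would also explain why those with similar slots agree.

You can check this with the data you have. Plot each fly's change in preference against its change in test time. A positive slope supports the explanation. Then fit a mixed model with time since lights on and day as fixed effects and fly as a random effect, and estimate repeatability from that.

For the next attempt, I'd do the following:

- Take one reading at three minutes, since a lone fly usually settles by then. With changeover, all 18 fit into about 90 minutes. Settling time may differ on your plate, so first compare readings at 3, 10 and 20 minutes in about a dozen flies.
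- If you do need long trials, test about six males in a fixed window of roughly three hours, and build up numbers over several batches. Staggered light schedules in separate incubators would let you fit in more each day.
- Still correct for time. Fixed slots alone can produce a false correlation, because an early fly reads cool twice and a late fly reads warm twice. The few that agree now could be doing just that.
- Aim for 40 to 50 males with three or four trials each, since a correlation from 18 pairs is very uncertain.
- Keep them individually on food in the incubator until their turn, and transfer them without anesthesia. If they currently wait off food, hunger or thirst could also cause an order effect, so fix that first.

If repeatability stays low after correction, check how noisy each measurement is. In a few longer recordings, drop the first three minutes, compare the two halves of the remainder, and look for flies that never explored. Poor agreement within a trial calls for averaging more readings per fly. Good agreement in flies that explored, with little across days, suggests that individual preferences really aren't very stable under your conditions.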